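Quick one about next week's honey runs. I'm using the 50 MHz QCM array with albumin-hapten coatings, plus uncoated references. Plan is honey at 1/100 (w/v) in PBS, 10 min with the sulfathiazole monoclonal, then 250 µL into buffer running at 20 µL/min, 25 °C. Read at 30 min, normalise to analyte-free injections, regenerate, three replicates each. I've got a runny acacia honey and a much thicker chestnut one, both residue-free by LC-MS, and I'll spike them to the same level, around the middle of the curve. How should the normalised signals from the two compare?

They should be about the same, within replicate scatter, both near half the analyte-free signal. Equal sulfathiazole leaves equal amounts of antibody free to bind the coating.

A QCM does respond to viscosity, but at 1/100 both honeys are just under 1% sugar, only roughly 2% more viscous than PBS and almost identical to each other. The injection also passes in about 12.5 minutes, leaving some 17 minutes of buffer flow before you read. By then the bulk effect has gone and soluble residue has rinsed away, while the references help subtract any remaining background. The chestnut's thickness in the jar shouldn't show in the result.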